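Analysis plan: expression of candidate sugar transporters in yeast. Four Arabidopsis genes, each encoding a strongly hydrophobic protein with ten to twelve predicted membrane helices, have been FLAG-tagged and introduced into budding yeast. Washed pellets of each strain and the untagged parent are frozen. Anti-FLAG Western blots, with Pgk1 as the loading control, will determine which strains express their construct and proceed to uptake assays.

For the first blot, each lysate will be mixed with room-temperature Laemmli buffer and divided before any warming. Aliquots will spend 45 minutes at either room temperature or 37°C, then run side by side with matching untagged controls. Even 37°C can make a very hydrophobic protein undetectable, probably through aggregation, while Pgk1 and other transporters blot normally. How often this happens is unknown, so we will choose the clearer condition for each protein. No strain will be scored negative or rebuilt without a long exposure of its unwarmed aliquot.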